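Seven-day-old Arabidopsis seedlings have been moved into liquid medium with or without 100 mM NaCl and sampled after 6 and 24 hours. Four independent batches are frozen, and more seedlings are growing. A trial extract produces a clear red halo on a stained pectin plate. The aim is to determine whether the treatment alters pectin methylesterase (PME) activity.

Halo area increases with activity, which we can write as E × f(I), where E is enzyme amount and f(I) describes its response to surrounding ions. In the plant, I belongs to the wall. After extraction, it belongs to the gel. On a common plate, f therefore cancels, leaving only E(treated)/E(control). Salt appears to change f, so we must hold E fixed and vary the gel.

1. Extract with 500 mM KCl to avoid giving controls NaCl. Equalize buffer volumes, because potassium also affects PME.

2. Cast gels of 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Add water, 100 mM NaCl, or 100 mM NaNO₃ to test whether chloride is needed. Also test 50 µM epigallocatechin gallate (EGCG) and 5 mM CaCl₂, each with and without NaCl. Both should inhibit.

3. Split every extract across all gels at 5 µg protein per well, alongside boiled controls. Incubate overnight at 37°C, stain with ruthenium red, and compare areas within extracts. This tests f.

4. Compare treated and control extracts on unsupplemented gels. This tests extractable activity, our proxy for E.

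5. Examine the walls, which record past activity. Boil 2–3 mg alcohol-insoluble residue twice for an hour in 250 µL water, pool the supernatants, and spot 5 µg total sugar on nitrocellulose. Include controls de-esterified with Na₂CO₃ at pH 11. Probe with 2F4, backed by LM18 or JIM5. Repeat with seedlings given salt plus EGCG or calcium.

Activation predicts larger halos on salt gels, unchanged extractable activity, and wall de-esterification that the co-treatments reduce. Even then, activation inside the plant is an inference that establishes no tissue, isoform or sodium specificity. Because the base gel contains about 100 mM sodium, determine the effect size with a dose series.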